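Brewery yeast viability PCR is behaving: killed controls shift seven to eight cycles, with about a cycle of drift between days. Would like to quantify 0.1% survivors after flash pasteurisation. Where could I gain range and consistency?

Your best gains are likely to come from a longer amplicon and a second round of dye. Seven to eight cycles leaves 0.4 to 0.8% of the dead-cell signal, which would hide your survivors. Since 0.1% corresponds to ten cycles, aim for thirteen or more.

Compare your current amplicon with one of 400 to 600 bases, which is more likely to carry a blocking lesion. You can do this on existing extracts, checking efficiency with a dilution series. A multicopy target such as the ribosomal ITS region helps preserve sensitivity. Then compare one and two rounds of PMA at 25 and 50 µM, each with ten minutes in the dark and fifteen under blue light. Keep the strongest treatment that shifts live cells by less than about a cycle.

For consistency, wash the cells in PBS to remove beer colour and acidity, adding a few millimolar EDTA if they flocculate. Fix the density at around ten million cells per ml or below, and use single-use dye aliquots and an LED source with fixed tube positions. Run dyed and undyed portions of every sample, plus a stored DNA calibrator. If the calibrator drifts, look at the PCR; if only the dyed killed control drifts, look at the killing, dye or light.

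Validate with 0, 0.01, 0.1, 1 and 10% live yeast in a constant killed background on three days. The 0.1% mixture should come up about three cycles before the all-dead control. Start with at least a million cells per extraction, so that survivors number a thousand. Make the killed background at realistic pasteurisation temperatures and confirm it by plating, because mildly heated yeast can be dead yet still exclude dye, and boiled controls will flatter the assay.

If that proves to be the limit, more dye won't solve it. Plate dilutions or membrane filters on wort agar at 25 °C for five to seven days, which will measure well below 0.1%.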